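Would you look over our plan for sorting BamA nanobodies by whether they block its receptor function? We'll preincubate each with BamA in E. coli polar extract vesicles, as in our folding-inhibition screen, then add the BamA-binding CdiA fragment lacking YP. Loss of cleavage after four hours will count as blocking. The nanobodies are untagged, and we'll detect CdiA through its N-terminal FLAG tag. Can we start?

Nanobody bands confusing the blot would be the usual concern, but yours carry no tag to detect.

The weak point is that a screen built around one activity is being reused to report on a second. Keeping the same target doesn't ensure that the new reaction runs under the old conditions. When a hit is defined as loss of signal, conditions that prevent the reaction make everything resemble a hit.

CdiA seems to insert itself once docked, without the gating that BamA uses for folding. Whatever the precise reason, it shows no detectable cleavage in polar extract. All your nanobodies would look like blockers, and the nanobody-free lane would be just as blank.

Rebuild the vesicles with DMPC before using up any nanobody. It outperforms the saturated C10 and C12 phosphatidylcholines, the only other lipids known to work. Use about 600 lipids per BamA, with 2.5 µM receptor and 1 µM CdiA at a constant 25 °C. Confirm that uninhibited reactions exceed about 70% cleavage and that empty liposomes give around 10%. Then add nanobody in excess over BamA, and define complete blocking as a fall to the empty-liposome level.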